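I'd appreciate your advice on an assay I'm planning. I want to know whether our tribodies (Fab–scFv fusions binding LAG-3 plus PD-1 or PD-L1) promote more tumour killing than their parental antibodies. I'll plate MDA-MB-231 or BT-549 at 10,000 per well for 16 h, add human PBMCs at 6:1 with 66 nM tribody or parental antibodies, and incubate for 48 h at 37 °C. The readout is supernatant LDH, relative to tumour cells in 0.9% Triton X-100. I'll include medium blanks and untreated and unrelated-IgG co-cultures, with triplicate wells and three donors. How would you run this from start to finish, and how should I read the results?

LDH can come from either cell type, so could the tribodies be lysing the lymphocytes they bind? That is unlikely, because they have no Fc to recruit complement or NK cells and no CD3 arm to redirect killing. Spontaneous PBMC leakage is covered by your untreated co-cultures.

After the 16 h attachment, add 60,000 PBMCs per well with tribody, each parent, the parental combination or control IgG at 66 nM each. Keep volumes equal and use the same low-serum medium throughout. At 48 h, lyse the tumour-only maximum wells with Triton, spin the plate, transfer the supernatants and measure LDH within the kit's linear range.

Calculate treatment-induced lysis as 100 × (treated − untreated co-culture)/(Triton maximum − medium blank). Average the triplicates, then compare treatments within each donor, separately for each line, with n = 3. Unrelated IgG should sit near zero.

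A tribody that consistently exceeds its parental combination across donors can be read as promoting more tumour killing at 66 nM.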